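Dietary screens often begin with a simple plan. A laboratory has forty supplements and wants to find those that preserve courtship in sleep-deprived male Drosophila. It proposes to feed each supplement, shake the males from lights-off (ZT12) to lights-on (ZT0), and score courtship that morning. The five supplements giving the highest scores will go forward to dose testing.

A rescue screen needs a deficit to rescue. One night of shaking leaves morning courtship nearly normal, so this ranking would largely reflect noise or unrelated effects of diet. Moving the twelve hours to ZT16-ZT4 reduces courtship, and sixteen hours impairs it severely.

Use ZT12-ZT4, shaking for about 15 seconds per minute. Begin a ten-minute assay half an hour later, alongside undisturbed males on each diet. Pilot this on plain food, since the schedule effects have narrow support across strains and chambers.

Next, establish what causes the deficit. Shake another group during ZT20-ZT4 at 30 seconds per minute. The totals match, because 16 × 15/60 and 8 × 30/60 both equal four hours, and neither group gets extra recovery time. Much stronger courtship after the short window points to prolonged sleep loss. Check that the males still walk, and confirm rebound in parallel flies against the same hours before deprivation.

Only then rank supplements by how far they restore courtship toward their own rested controls.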